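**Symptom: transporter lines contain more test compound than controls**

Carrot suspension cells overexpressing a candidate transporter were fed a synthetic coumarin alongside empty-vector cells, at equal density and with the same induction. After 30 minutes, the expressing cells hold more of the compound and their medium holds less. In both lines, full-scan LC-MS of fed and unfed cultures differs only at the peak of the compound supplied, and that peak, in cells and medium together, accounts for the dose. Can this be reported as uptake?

**Diagnosis:** Yes, the result supports net import.

A high intracellular reading becomes misleading when cells quickly convert the substrate to glycosides or other conjugates. An exporter can then drain a large conjugated store while the small free pool rises, and direction has to be judged from all forms in both cells and medium. Your cultures have no such store. Feeding produced no derivative peaks, and the unchanged compound accounts for what you added, so the parent measurement is sufficient.

**Action:** Use the data you already have.

1. Convert the cell and medium readings to moles per incubation.
2. Divide the amount in the cells by the sum of the two amounts.
3. Compare this fraction between expressing and empty-vector cultures, showing the variation among replicates.
4. Report the gain in the cells and the matching loss from the medium as evidence of net uptake at 30 minutes.

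There is no need to add a hydrolysis step or obtain glycoside standards. State in your methods that no metabolism was detected during the incubation.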